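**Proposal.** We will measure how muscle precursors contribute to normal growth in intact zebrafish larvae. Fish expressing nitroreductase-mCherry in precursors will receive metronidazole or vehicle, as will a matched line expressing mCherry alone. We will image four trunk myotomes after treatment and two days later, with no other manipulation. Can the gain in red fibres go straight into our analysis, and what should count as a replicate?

**Review.** Most readers will worry that the drug itself slows growth, but the mCherry-only line controls for that.

I also paused because the label used for scoring belongs to cells being killed. Such a label can give false positives if it escapes and something nearby admits it. In wounded, ablated larvae, existing fibres can redden transiently without fusion, probably by taking in released mCherry. That effect requires injury as well as ablation, and these larvae are never wounded.

Use the gain in red fibres as proposed, with no correction. Average the four myotomes within each fish, treat each larva as one replicate, and test whether the drug reduces the gain more in the nitroreductase line.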